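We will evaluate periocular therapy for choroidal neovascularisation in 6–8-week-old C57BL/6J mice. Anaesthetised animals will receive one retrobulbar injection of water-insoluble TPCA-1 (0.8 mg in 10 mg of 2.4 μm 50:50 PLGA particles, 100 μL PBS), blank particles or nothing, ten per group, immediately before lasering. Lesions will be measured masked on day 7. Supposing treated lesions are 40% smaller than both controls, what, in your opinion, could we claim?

In the first minutes, the mouse's orbit takes in several times the volume of its eye. The globe will protrude, and pressure or corneal drying could alter the burns that follow. However, blank-particle animals experience the same thing. If this shrank lesions appreciably, theirs would be smaller than those of uninjected mice, whereas your controls agree.

Over the following hours and days, injured tissue activates NF-κB, recruits macrophages and sprouts vessels. Meanwhile, TPCA-1 leaves the particles, and even a poorly soluble drug can dissolve gradually and cross the thin mouse sclera. It therefore meets lesions as they form, and never faces established disease. Some will also enter the circulation. The load is roughly 40 mg/kg, so a systemic contribution is possible, although slow release beside the sclera favours local exposure. Either way, the benefit belongs to the drug.

I think you could claim that one retrobulbar dose of TPCA-1-loaded PLGA, given at the time of injury, reduced laser-induced choroidal neovascular lesion size by about 40% at day seven, an effect not explained by the carrier or injection. Describe it as suppressing lesion development, since regression of existing vessels and exclusively local action were not tested.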